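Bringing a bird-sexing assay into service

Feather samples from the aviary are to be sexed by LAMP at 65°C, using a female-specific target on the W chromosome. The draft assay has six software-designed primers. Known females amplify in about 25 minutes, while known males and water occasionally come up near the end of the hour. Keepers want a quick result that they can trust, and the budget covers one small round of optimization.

Spend that round on shorter F1c and B1c segments, which form the stems of FIP and BIP. Variants near the standard 20-22 nt and Tm 65°C can all miss the best design, which often lies at 12-17 nt.

1. Freeze F2, B2, F3, B3 and the loop primers. Any change in performance can then be traced to the stems.

2. Cut both stems back from their 5′ ends. Shortening just one may leave more background.

3. Compute a nearest-neighbor Tm for each stem alone, since the whole-primer value does not describe it. Keep most candidates above about 45°C, allowing extra bases in AT-rich regions. Expect calculators to disagree by several degrees. Low values are probably tolerated because the stem pairs with its own strand.

4. Order four pairs, at about 17 nt and 57°C, 15-16 nt and 52°C, 14 nt and 47°C, and 12 nt and 40°C. Include the last because some assays only become clean around there. Avoid going to 10 nt, which tends to slow amplification. Run the original pair only if wells are spare.

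5. Check each complete FIP and BIP strictly for dimers, because these are the longest and most concentrated primers present.

6. Run replicate female DNA and no-template controls for 90 minutes to expose late background. Grade each pair by its worst control, from best to worst: minimal signal, weak endpoint signal, amplification after 45 minutes, or amplification before 45 minutes.

7. Test all four and take the fastest in the best grade, since neighboring lengths do not predict each other. If none is clean, choose another W-linked site.

8. Confirm with about 20 negatives, including males, and a dilution series in feather extract. The ranges come from a narrow evidence base, other enzymes or temperatures may shift them, and the effect on detection limit is unknown. Check doubtful products on a gel, where true ones form ladders and false ones tend to smear.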